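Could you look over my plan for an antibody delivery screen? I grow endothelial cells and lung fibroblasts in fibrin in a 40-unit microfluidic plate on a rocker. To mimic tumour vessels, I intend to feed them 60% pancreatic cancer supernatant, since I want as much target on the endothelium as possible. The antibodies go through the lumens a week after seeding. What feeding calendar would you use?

I would bring the supernatant down to about a third. At 60% you may gain target expression, but the vessels are likely to keep remodelling until many units no longer carry antibody.

Seed in complete endothelial medium, and drop added VEGF and FGF from every unit after 24 hours, because that is the schedule behind the one-third figure. At 48 hours, begin feeding one volume of cleared supernatant with two volumes of fresh medium containing the other supplements at 1.5 times strength. Your small wells may need changing daily. On day seven, screen only after verifying flow with 70 kDa dextran.

Spend the first plate on setup, as support for this dose is qualitative and comes from a single colorectal line. Try none, one-fifth and one-third, alongside equivalent amounts of tumour medium that never met cells. Repeat each with VEGF and FGF retained, which suits unconditioned networks in some labs. Take forward whichever combination gives winding, swollen vessels that fill consistently.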